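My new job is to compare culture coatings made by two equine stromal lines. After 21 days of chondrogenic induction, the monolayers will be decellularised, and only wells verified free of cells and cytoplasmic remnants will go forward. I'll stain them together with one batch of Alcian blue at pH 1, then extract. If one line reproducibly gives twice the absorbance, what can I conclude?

Variation between dye batches comes to mind first, but every well shares one solution.

I am also assigning a bulk signal to a single material, which exaggerates it if anything else responds. In intact monolayers, something can: poor cartilage formers may rival good ones with blue that lies inside their cells, so location has to be scored first. But that needs cells, or their remains, at staining. My wells will contain neither, so the location is already settled as extracellular.

I'll extract as planned, subtract a stained empty-well blank and read within the linear range. Double the absorbance would mean that this line's finished coating binds about twice the dye, indicating more sulfated glycosaminoglycan in its deposited matrix.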